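A yeast geneticist would assume that deleting the adhesin gene FLO11, which makes colonies smooth, reveals what smoothness does to gene expression. Yet I read that an equally smooth CIS3 deletion changes far fewer genes. Losing Flo11 does extra things, possibly through feedback. So one deletion can contain several experiments.

Now for my own bench.

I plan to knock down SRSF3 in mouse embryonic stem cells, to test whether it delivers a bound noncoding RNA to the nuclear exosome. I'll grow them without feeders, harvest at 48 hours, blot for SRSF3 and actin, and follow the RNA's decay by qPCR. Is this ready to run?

I too am taking away an entire protein to study one consequence, and whatever else relies on it will contribute to my readout. SRSF3 is my Flo11, and lost delivery is my smoothness. If decay weakens generally, I'll give delivery too much credit.

In HeLa cells, SRSF3 knockdown also depletes the exosome adaptor NEXT, so even bound transcripts may persist for want of machinery. In stem cells that's only a suspicion, but I should amend the plan to check it. I'll probe for the NEXT subunits RBM7, ZCCHC8 and MTR4 against diluted control lysate, and measure a known NEXT substrate. If all hold steady, this confound is unlikely. If the subunits drop, I'll name NEXT loss as a possible cause of any stabilization.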